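Can identical treatment make cells or animals comparable? Consider yeast, whose ADH2 gene switch works strongly in cultures raised on ethanol. In minimal-medium cultures that reach ethanol by exhausting glucose, it is feeble, possibly because they can no longer make much protein.

Or consider mice, which learn fear faster after watching others learn it. In a widely used strain, solitary housing from a day beforehand blunts their later learning, though the training is unchanged. The reason is unknown. In each case, yesterday's circumstances shape today's measurement.

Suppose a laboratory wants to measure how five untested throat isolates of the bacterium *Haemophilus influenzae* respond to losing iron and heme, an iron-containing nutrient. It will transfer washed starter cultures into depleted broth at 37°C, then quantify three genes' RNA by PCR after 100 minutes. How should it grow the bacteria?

Only the final environment has been prescribed, yet living things arrive already conditioned. Like the yeast's first meal or the mouse's cage, the starter could decide the result, making an underfed isolate seem poorly regulated.

Sensitive isolates can give unusably erratic RNA just when live-cell numbers peak, probably because internal heme is already scarce. The laboratory should therefore try starters with 0.1 and 2 µg/ml heme, count survivors half-hourly to 150 minutes, and compare RNA between independent cultures. Even a mild, repeatable decline makes the preceding samples suspect. Sensitive isolates need about 2 µg/ml, and all five should share a concentration that keeps counts up, RNA consistent and the genes responsive.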